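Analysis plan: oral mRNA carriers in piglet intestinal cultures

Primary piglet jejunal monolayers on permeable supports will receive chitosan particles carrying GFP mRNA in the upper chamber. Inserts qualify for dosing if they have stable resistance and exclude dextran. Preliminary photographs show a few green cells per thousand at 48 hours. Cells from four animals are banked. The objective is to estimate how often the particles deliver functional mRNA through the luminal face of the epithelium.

**Primary outcome.** We will report 100 × integrated positives / all integrated cells for each animal. Unpolarized cells can rest on a tight monolayer and could account for a signal this small, so whole-culture and top-layer counts are unsuitable.

**Scoring.** Membranes stained for nuclei, ZO-1 and E-cadherin will be mounted with spacers. Preselected fields will be imaged confocally through their full height at steps no larger than 1 µm. After mapping the sheet with GFP hidden, we will inspect each positive in XZ and YZ. Integrated cells must share their neighbors' nuclear layer and junctional belt. Cells above that belt will be reported separately, as will ambiguous and edge cells. A second calculation will include the ambiguous cells.

**Sampling.** We will seek 100 integrated positives, giving roughly ±20% relative precision. Zero among N cells will be reported with a 95% upper limit of about 300/N percent.

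**Interpretation.** Overlying positives may have been expelled after delivery. We will label them artifacts only after examining undosed inserts, cultures fixed at 8 and 24 hours, and apical washes. Evidence for the artifact is qualitative and comes from another system, so true apical uptake remains possible.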